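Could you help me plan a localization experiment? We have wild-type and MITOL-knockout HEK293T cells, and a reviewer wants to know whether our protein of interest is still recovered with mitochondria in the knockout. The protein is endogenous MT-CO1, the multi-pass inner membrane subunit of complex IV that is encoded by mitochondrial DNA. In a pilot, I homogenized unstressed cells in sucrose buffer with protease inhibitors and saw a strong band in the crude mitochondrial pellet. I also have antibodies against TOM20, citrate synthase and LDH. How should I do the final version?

Ordinary differential centrifugation will answer this. I would take extra precautions if you were blotting for MITOL itself, because tagged MITOL can leave the outer membrane during fractionation and appear cytosolic. The suspected cause is continued extraction by the cytosolic ATPase p97. Your protein, however, is made inside mitochondria and sits in the inner membrane, beyond p97's reach. You can keep your present buffer without adding a p97 inhibitor.

1. Harvest equal numbers of wild-type and knockout cells at similar confluence, and wash them in cold PBS.
2. Resuspend them in your sucrose buffer and homogenize on ice, using the same number of strokes for each line. Check breakage under a microscope.
3. Spin at 700 × g for 10 minutes at 4 °C to remove nuclei and unbroken cells. Save some supernatant as the input.
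4. Spin the remainder at 10,000 × g for 10 minutes. Keep the supernatant, and resuspend the crude mitochondrial pellet in a known volume.
5. Add SDS sample buffer and warm the samples at 37 °C, since boiling can aggregate MT-CO1.
6. Load equal cell equivalents of input, pellet and supernatant. Probe for MT-CO1 and your three markers, keeping the exposures unsaturated.
7. Calculate the pelleted share as pellet divided by the sum of pellet and supernatant. Check that this sum agrees with the input, and repeat with independent cultures.

Read the markers in the normal way. TOM20 and citrate synthase should be mainly in the pellet, and LDH should be in the supernatant. If much citrate synthase is soluble, homogenize more gently. If TOM20 and MT-CO1 both linger in the supernatant, check for incomplete pelleting or carryover.

If MT-CO1 follows the mitochondrial markers in both lines, tell the reviewer that it still fractionates with mitochondria in the knockout.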